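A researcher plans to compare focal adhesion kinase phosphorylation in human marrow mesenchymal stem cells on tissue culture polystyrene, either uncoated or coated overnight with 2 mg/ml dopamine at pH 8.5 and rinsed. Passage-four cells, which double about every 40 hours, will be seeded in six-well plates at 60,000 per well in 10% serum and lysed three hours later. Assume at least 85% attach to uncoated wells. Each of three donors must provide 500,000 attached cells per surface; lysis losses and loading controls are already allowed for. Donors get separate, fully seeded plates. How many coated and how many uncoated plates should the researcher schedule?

Start with the uncoated surface, where attachment is given. Each well receives 60,000 cells and retains at least 85%, or 51,000. Reaching 500,000 therefore takes 9.8 wells, rounded up to ten. Because plates are fully seeded and donors cannot share them, each donor needs two plates, which supply at least 612,000 attached cells. Three donors need six uncoated plates.

Proliferation does not alter this. Three hours of a 40-hour doubling time would add about 5% at most, and freshly trypsinised cells spend that period attaching and spreading, so no growth should be credited. Crowding is also irrelevant, since 60,000 cells on roughly 9.6 square centimetres is about 6,000 per square centimetre, leaving room to attach.

The remaining question is whether the coated surface could hold substantially fewer cells. Two plates receive 720,000, so they meet the target provided attachment reaches about 70%. Dopamine at pH 8.5 polymerises into a polydopamine film, which is wettable and readily binds proteins. In 10% serum it picks up vitronectin and fibronectin, giving mesenchymal cells the integrin ligands they use on ordinary culture plastic. Attachment should therefore be similar or somewhat better, though results differ between labs on whether the coating improves it. Even perfect attachment could not reduce the requirement to one plate, which receives only 360,000 cells.

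Free dopamine and its oxidation products can harm cells, and overnight coating can leave loose aggregates. Here, though, the plates are rinsed, the retained film is generally well tolerated, and exposure lasts only three hours. Nothing stated suggests a fall from at least 85% to below 70%. The film could bind some protein during lysis, but those losses are already included in the target.

The researcher should schedule six coated and six uncoated plates, twelve altogether, with two of each per donor. This requires 1.44 million cells from each donor at seeding. The uncoated figure follows directly from the stated assumption, and the coated figure is very likely sufficient, with enough margin that no extra plates are warranted.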